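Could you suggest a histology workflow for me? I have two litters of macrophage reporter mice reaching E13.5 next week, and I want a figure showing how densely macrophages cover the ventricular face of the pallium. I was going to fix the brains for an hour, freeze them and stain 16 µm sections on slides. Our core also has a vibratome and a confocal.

Change the preparation, because frozen sections on slides will show too few surface macrophages and put some in the wrong place. Leave the embryos whole and fix them in 4% paraformaldehyde overnight at 4°C. Mount each hemisphere in 1% agarose and take 500 µm vibratome slices. Keeping that agarose on, gently enclose every slice in fresh 1% agarose, let it set, and only then immunostain. Taken together, these steps give you close to the living distribution. Make your figure from confocal stacks of those enclosed slices.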